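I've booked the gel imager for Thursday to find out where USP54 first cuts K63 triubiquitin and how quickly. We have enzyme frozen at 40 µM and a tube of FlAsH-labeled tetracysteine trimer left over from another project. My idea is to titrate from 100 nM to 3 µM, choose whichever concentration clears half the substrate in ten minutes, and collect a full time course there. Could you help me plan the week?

Use Thursday to titrate against unlabeled trimer by Coomassie. FlAsH impairs USP54, so your leftover substrate would steer you toward too much enzyme and understate its activity. Unlabeled chains will provide a rough rate, though they won't locate the cut.

Meanwhile, start building trimer whose proximal ubiquitin has one C-terminal cysteine, and label that with TAMRA–maleimide, even if this takes you past this week. Check that it is digested as quickly as unlabeled trimer under identical conditions. Then finalize the enzyme concentration and rebook the imager.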